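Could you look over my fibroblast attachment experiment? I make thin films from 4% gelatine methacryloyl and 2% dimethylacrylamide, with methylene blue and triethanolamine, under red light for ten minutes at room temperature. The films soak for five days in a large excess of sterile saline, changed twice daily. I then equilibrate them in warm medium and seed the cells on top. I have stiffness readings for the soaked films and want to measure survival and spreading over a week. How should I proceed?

Carry on with your room-temperature cure, and seed and culture at 37 °C.

This chemistry causes trouble when cells are already in the ink. A short exposure can leave most of the dimethylacrylamide free around them, and warmth greatly increases its toxicity. That calls for curing and washing at about 4 °C before incubation. Your cells arrive after five days of repeated soaking, which gives a small, water-soluble monomer ample opportunity to leave a thin film. They are never present at the stage when cold would protect them.

Seed an equal number of freshly harvested cells on each film, with tissue-culture plastic as a reference. Use several independently made batches. Count attached cells after a gentle rinse at a fixed time, then assess viability and spread area on days one and seven. Average the image fields within each film, and treat batches as your replicates.

Keep making the films exactly as you did for the stiffness readings. Adding a chilling step could alter their mechanics and would give these cells no protection.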